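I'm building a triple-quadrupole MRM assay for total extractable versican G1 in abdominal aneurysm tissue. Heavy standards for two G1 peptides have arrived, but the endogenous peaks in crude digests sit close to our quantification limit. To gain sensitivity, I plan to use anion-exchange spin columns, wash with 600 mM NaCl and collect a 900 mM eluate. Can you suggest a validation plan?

Build the assay on the crude extract, because that eluate will probably give smaller G1 peaks. Much of the G1 in aneurysm tissue has been cut away from the glycosaminoglycans that hold versican on the column, and your wash will discard it. Expect only around threefold enrichment of proteoglycans as a class, with too little background removed to repay that loss. Heavy peptides added afterwards cannot correct for it.

1. Split a few extracts, leaving one portion unfractionated. Save the flow-through, wash and eluate from the other.
2. Deglycosylate and trypsinise them alike, then inject equal peptide masses with equal heavy spikes.
3. For each peptide, divide the eluate's light/heavy ratio by the extract's. A value below one means the column has depleted your target.
4. Monitor a G3 peptide separately, as it may rise while G1 drops.
5. Blot the wash for versikine and the eluate for large versican.

No fold loss is established for individual peptides, so rely on these ratios. Seek extra sensitivity through chromatography and transition tuning.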